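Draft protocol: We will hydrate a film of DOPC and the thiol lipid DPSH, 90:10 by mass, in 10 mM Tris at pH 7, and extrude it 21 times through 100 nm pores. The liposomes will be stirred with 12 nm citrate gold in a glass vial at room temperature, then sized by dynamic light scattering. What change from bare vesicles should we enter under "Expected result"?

Comments: This draft asks two charged particles to form a bond that requires direct contact. However favourable such a bond is, it cannot pull partners together from a distance, whereas repulsion between like charges reaches several nanometres in low salt.

Both partners here are anionic, the gold through its citrate and the vesicles through the phosphate of DPSH. As written, expect free gold with its own peak, a Z-average about 15% lower, and polydispersity near 0.3. The fitted vesicle peak may nevertheless drift upward by 15 nm, which could easily be recorded as a gold coat.

Thiols alone will not reliably attach these particles, because the lipid that supplies them also repels the gold. Revise the protocol so that the vesicles are positive before mixing:

1. Make the film from DOPC, cationic DOTAP and DPSH at 65:25:10 by mass. Check for a zeta potential around +38 mV in the Tris.
2. Add 100 µL of liposomes at 3 mg/mL to 220 µL of stirring colloid, roughly 1 mM in gold atoms, and stir for two hours.
3. Treat thiol-free DOTAP vesicles likewise, since attachment need not be covalent.
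4. Compare with bare vesicles and gold alone. Enter as the expected result a Z-average increase of roughly 15–45 nm, with polydispersity near 0.2 or below and no separate gold or aggregate peak.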